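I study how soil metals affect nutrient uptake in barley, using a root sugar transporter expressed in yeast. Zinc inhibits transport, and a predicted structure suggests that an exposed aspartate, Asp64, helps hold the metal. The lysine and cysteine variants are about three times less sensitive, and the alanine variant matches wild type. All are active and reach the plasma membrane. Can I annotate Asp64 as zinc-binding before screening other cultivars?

Your alanine variant has lost the carboxylate yet responds normally to zinc. That makes the predicted contact doubtful, though still possible. Threefold changes with the other variants cannot rescue it, because lysine's charge can act remotely and cysteine can bind zinc where aspartate never did.

Annotate Asp64 as "not required for inhibition; contact unconfirmed". Then reconsider the predicted site, replace other plausible ligands with alanine and repeat the titrations. Evidence from other proteins is mixed and may not carry over to barley, so seek a zinc-bound structure to check the contact.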